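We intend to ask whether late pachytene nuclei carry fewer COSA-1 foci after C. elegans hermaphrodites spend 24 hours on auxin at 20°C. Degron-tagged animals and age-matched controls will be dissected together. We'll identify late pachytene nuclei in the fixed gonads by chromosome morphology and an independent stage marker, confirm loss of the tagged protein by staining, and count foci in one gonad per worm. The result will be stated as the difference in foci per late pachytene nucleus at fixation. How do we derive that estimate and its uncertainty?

Begin with how each observation comes about. A nucleus travels along the gonad, is stopped by fixation, and is then assigned a stage and a focus count.

Its speed would matter if you wanted to work backward to its position when auxin was added, or to choose an exposure covering a given run of rows. Nuclei cross fewer rows per hour later in prophase, so one row per hour overstates travel through mid-to-late pachytene by about half. Here, stage is read from the fixed nucleus, and the conclusion concerns that same moment. The 24 hours comes from a clock. No term depends on converting rows to time, so the ordinary comparison of means is correct.

1. Let x be the focus count in a nucleus that meets your staging criteria. Apply the same criteria to both groups, with the focus images coded to hide the treatment.

2. For a gonad with k qualifying nuclei, calculate its mean, m = Σx ÷ k. Nuclei in one gonad share an animal and its exposure, so this mean is the independent observation.

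3. For a group of n worms, calculate the group mean, M = Σm ÷ n, and the variance among worms, s² = Σ(m − M)² ÷ (n − 1).

4. Label the depleted group 1 and the control group 0. The estimated effect is D = M₁ − M₀, and a negative value means fewer foci after depletion.

5. Variances of independent means add, so the standard error is SE = √(s₁²/n₁ + s₀²/n₀).

6. Form the 95% confidence interval as D ± t × SE, taking t from the t distribution with Welch's degrees of freedom.

Run the experiment as planned. Plot one point per worm, and report D with its interval as the change in foci per late pachytene nucleus after 24 hours on auxin.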